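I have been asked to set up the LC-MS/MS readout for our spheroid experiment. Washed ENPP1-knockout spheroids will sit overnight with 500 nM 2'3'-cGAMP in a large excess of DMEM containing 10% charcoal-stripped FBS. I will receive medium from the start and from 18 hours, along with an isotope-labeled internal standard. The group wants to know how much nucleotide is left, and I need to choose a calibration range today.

I should center the calibration on 500 nM, adjusted for extraction dilution, for both time points. My instinct was to prepare trace-level standards, since regular FBS carries ENPP1 and charcoal leaves most protein behind. But keeping protein does not guarantee keeping an enzyme active, and stripped FBS can fail to hydrolyze cGAMP. These spheroids contribute no ENPP1 either, so most of the spike should remain and would overshoot a trace curve.

This is not established for every product. I will incubate medium without spheroids and check that its final-to-initial ratio stays near one.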